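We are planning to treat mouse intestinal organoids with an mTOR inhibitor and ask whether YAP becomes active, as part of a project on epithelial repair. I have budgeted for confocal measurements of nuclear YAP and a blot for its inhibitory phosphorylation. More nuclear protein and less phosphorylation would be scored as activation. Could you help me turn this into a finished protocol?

I would add a direct measure of transcription. In the Drosophila wing pouch, genetic TOR inhibition makes Yorkie, the fly counterpart of YAP, more nuclear and less phosphorylated while its targets go down. Both of your assays would give the wrong answer there. The pattern is not evident even in several other fly tissues, so for mouse organoids it is a reason to check, and I would not assume that it occurs.

Choose several transcriptional readouts, such as a TEAD-responsive reporter and the Ccn1 and Ccn2 transcripts. Set up vehicle, inhibitor and YAP knockdown groups with a matching knockdown control, using the same medium and harvest time. Since TAZ can cover for YAP, consider depleting both. Keep only the readouts that decrease on knockdown. Collect your images and blots from those same cultures, so that differences in dose or timing cannot create a disagreement.

Then let the validated readouts decide. Call YAP activated only when they rise with the inhibitor, and otherwise describe any nuclear shift simply as a change in location.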